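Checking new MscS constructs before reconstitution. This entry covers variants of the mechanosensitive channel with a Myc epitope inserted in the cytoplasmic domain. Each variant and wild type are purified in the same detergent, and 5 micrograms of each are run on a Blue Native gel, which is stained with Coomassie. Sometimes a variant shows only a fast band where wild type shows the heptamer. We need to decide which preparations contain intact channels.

A missing complex can mislead on an immunoblot, where antibody binding may differ between assembly states. Here the protein is purified and stained directly, so epitope exposure has no bearing on the bands. Read the gel in the ordinary way.

1. Confirm that wild type gives its usual heptamer band. This shows that the detergent and running conditions preserved the normal channel.
2. Check that the lanes hold similar amounts of stain, and inspect the wells. Underloading weakens bands, and aggregates may fail to enter the gel.
3. Compare each variant with the wild-type lane. Bound detergent and dye affect migration, so soluble markers give only approximate masses.
4. Score a variant with only the fast band as lacking appreciable heptamer under these conditions. A substantial heptamer population would have taken up the stain.
5. Record this as reduced assembly or stability in detergent, because the gel cannot tell a complex that never formed from one that fell apart.
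6. Take predominantly heptameric preparations forward to reconstitution. The stained gel is sufficient for that decision.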